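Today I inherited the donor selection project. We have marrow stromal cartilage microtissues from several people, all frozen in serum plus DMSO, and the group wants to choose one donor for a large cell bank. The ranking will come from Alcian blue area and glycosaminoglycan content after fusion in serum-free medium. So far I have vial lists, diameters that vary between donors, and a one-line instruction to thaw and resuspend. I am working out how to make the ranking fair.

That one line could decide the winner. An immediate switch to serum-free medium may kill the cells lining each microtissue, presumably by oncotic shock as external protein disappears. The resulting matrix-poor seams persist after fusion. Treating everyone identically won't cancel this, because an equally thick dead layer costs smaller microtissues a larger share of their cells.

So DMSO goes first and protein afterwards. Following a 37 °C thaw, each 1 mL vial gets a 10 mL wash in DMSO-free medium at 90% serum. Next come five-minute soaks at 50% and 10%, then washing and resuspension in serum-free chondrogenic medium, with everything warm. I'll hold culture age constant and fuse at 2% oxygen.

The size of the benefit is poorly established. Before ranking anyone, I'll split one donor's microtissues into gradual, direct and never-frozen groups. I'll map death by confocal live/dead imaging against an ethanol-killed sample, then score seams and blue area after fourteen days. Stromal constructs may stay a little paler than fresh ones even with careful washing, so that alone shouldn't disqualify a donor.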